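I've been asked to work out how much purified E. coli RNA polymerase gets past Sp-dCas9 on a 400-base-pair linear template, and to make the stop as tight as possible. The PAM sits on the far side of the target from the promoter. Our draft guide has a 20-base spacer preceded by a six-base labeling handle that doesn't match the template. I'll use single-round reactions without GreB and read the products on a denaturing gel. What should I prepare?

The handle is an unpaired 5′ tail, and it sits at the end of the complex that polymerase will hit first. Six unpaired bases there weaken a PAM-distal block. That finding covers one tail and one target in a system like mine, so I don't know its size for our handle, but I can't count the handle as inert.

First I'll ask whether the target can be flipped. A PAM-proximal encounter stops nearly everything, and a six-base tail makes no detectable difference to it.

If the layout is fixed, I need three guides. One is the draft, and one has the handle removed. For the third, I'll start from the handle-free guide and add the reverse complement of its first six bases to the 5′ end. The benchmarks without GreB are about 40% read-through for a plain guide and about 10% with this inverted repeat. The likely reason is that the repeat pairs with the displaced strand and ties the two sides of the bubble together.

I'll confirm that all three give the same dCas9 occupancy, because empty templates would look like leakage. Then I'll run replicate single-round reactions for the same length of time, all without GreB. I also need no-dCas9 lanes and a reversed-target template as the PAM-proximal control. Each full-length band gets divided by its no-dCas9 counterpart.

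If the reversed target doesn't block, I'll troubleshoot binding. If the handle increases full-length RNA only in the distal arrangement, it has to go, although that result won't tell me how it does the damage. If draft and plain guides agree within our tolerance and both clearly block, the handle is usable under these conditions. If neither blocks, I've learned nothing about it.

Since the goal is the tightest stop, I'll order all three and plan around the inverted-repeat guide, with the label moved onto the DNA.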